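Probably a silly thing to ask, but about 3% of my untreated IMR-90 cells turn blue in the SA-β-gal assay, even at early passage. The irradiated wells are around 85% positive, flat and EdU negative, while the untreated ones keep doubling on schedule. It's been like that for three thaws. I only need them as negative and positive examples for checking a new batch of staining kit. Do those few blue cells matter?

No, 3% is normal. Even early-passage IMR-90 cultures contain a few senescent cells, and 3% against 85%, steady over three thaws, gives you an excellent pair of controls.

Go ahead and stain both with the new kit, alongside the old one if you have any left. Keep the untreated wells subconfluent and use the same incubation time, at 37°C without added CO2. If the new batch gives about the same split, it's ready to use.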